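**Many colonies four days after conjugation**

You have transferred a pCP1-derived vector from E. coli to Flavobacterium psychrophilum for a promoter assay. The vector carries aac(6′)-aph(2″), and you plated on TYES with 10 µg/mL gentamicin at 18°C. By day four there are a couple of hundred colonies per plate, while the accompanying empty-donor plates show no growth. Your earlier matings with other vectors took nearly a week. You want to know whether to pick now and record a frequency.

**Assessment.** This is the normal appearance of a successful mating, so go ahead.

Abundant colonies deserve suspicion in this species when they arise on tetracycline TYES at around six or seven days. Recipients can escape that drug in their hundreds without receiving anything, making the count useless as evidence of transfer. You selected with gentamicin, so that source of error is absent, as your empty-donor plates bear out. Gentamicin transconjugants are expected within 3–5 days. There is no need to rebuild the vector, adjust the drug or repeat the mating.

**Procedure.**

1. Count the colonies today, and note the incubation time and the absence of growth on the control.
2. Take a random selection of isolated colonies. Choosing only the largest could make the sample unrepresentative.
3. Streak each on fresh TYES with 10 µg/mL gentamicin, giving one sector to the parent strain. Incubate at 18°C. The candidates should grow and the parent should fail.
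4. Culture the purified candidates and extract plasmid for the standard identity check. Do not substitute PCR on material from the original plate, where DNA from the donor can linger.
5. Work out what share of the tested candidates contained plasmid, and multiply your colony count by that share.
6. Multiply the total viable recipients in the recovered mating mixture by the fraction of the mixture spread on the counted plates.
7. Divide the result of step 5 by the result of step 6 to get transconjugants per recipient. For example, 200 colonies with all picks confirmed, from one twentieth of 4 × 10⁹ recipients, would give 1 × 10⁻⁶.
8. Freeze stocks of a few verified isolates and begin the promoter assay.

**Interpretation.** Earlier colonies do not by themselves mean that this vector transfers better than your previous ones. Report the frequency together with the selection used.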